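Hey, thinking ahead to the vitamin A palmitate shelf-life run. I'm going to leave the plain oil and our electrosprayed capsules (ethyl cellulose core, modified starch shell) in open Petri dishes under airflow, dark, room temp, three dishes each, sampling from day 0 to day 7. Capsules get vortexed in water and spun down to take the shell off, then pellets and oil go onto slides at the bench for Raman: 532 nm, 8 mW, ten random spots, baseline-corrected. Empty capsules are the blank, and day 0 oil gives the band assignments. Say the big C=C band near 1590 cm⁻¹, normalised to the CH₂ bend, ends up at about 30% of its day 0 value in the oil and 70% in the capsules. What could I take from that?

If this comparison misled me despite clean blanks, I'd look first at the wash. Empty capsules can't show whether it removes vitamin sitting in the starch, which may be the most exposed fraction. That fraction would be missing from day 0 too, flattering the retention. But even if it all degraded, it would have to exceed half the load to drag 70% down to 30%. That seems unlikely for such a hydrophobic compound loaded into ethyl cellulose.

Could I be bleaching the vitamin while measuring it? Retinyl palmitate absorbs near 325 nm, far from 532 nm, so I doubt brief exposures would create this gap. Yellowed oil might absorb more, which consecutive spectra at one aged spot would reveal.

I also notice that the CH₂ reference includes polymer in the capsules. However, ethyl cellulose and palmitate chains should largely persist, and comparing each material with its own day 0 cancels most of that difference.

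So I'd take this as real protection: the cores keep roughly 70% of their conjugated vitamin signal, against 30% for exposed oil, over a week in dark, moving air. Slower oxidation is the likeliest explanation. I wouldn't quote those figures as exact potency, since isomers and some oxidation products also scatter nearby. That would need HPLC on whole capsules.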